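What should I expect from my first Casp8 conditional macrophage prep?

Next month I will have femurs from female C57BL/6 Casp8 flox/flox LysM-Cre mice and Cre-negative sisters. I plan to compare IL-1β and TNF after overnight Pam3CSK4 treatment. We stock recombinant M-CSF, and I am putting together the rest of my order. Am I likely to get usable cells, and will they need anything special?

You can get deficient macrophages from that marrow in 100 ng/mL M-CSF without necroptosis rescue, though they may show extra death at rest. Adding necrostatin-1 everywhere as insurance can hide part of your IL-1β and TNF phenotype, so use it only in parallel wells. Experience differs from lab to lab, and yield is poorly documented. Try about three mice per genotype, checking day-7 live counts, deletion by PCR and blot, and LDH with and without ligand. If you have enough well-deleted cells and only modest death, go ahead without rescue.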